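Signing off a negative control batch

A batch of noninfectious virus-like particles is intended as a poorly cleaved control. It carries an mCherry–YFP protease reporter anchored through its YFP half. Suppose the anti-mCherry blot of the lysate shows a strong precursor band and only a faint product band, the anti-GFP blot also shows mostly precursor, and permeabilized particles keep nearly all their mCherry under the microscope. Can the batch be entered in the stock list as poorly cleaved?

Yes. A faint free mCherry band misleads when it is the only evidence, because in particle lysates with these reporters, anti-mCherry gives a several-fold lower cleaved fraction than anti-GFP. The band can be faint even when anti-GFP indicates about half cleavage. This batch already has the two readings that settle the matter.

1. Record the anti-GFP result as product signal divided by the sum of product and precursor signals, using an unsaturated exposure. This antibody detects the YFP half, and substantial cleavage missed by anti-mCherry would be expected to show here. It shows mostly precursor.
2. Record the retention of mCherry. The anchor holds uncleaved reporter inside permeabilized particles, while freed mCherry can leave. Nearly complete retention therefore confirms poor cleavage without any blot transfer.
3. File the anti-mCherry image with both results. Its plain reading agrees with them, and a qualitative sign-off needs no calibration.
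4. Label the batch as poorly cleaved and release it for use as the negative control.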